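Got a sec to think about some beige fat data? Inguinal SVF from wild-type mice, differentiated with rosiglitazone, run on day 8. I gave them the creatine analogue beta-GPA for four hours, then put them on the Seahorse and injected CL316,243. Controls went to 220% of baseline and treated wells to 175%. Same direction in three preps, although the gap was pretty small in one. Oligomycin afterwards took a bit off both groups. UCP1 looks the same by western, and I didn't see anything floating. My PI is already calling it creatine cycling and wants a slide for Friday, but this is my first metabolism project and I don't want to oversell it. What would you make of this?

You have a suggestive effect that fits creatine cycling but doesn't yet demonstrate it. The rise above baseline is about 38% smaller, but check raw OCR before Friday. Your baseline was read after four hours of beta-GPA, so if treated wells start higher and reach the same peak, that shift alone explains the gap and you haven't shown inhibition. If the peak itself is lower, I'd title the slide "Beta-GPA blunts CL316,243-stimulated respiration in beige adipocytes". Either way, show baseline and peak for all three preps as paired points.

The oligomycin result is your best clue. Creatine cycling consumes ATP, so the gap between groups should largely close when ATP synthase is blocked. If both fell equally and the gap remained, that points toward uncoupled respiration. Equal UCP1 protein doesn't exclude this, since its activity depends on fatty acids from lipolysis.

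Next time, give oligomycin before CL in half the wells, and finish with FCCP and then rotenone/antimycin A to check for general mitochondrial impairment. Count nuclei and measure glycerol release in parallel wells. A gap that vanishes with oligomycin, with lipolysis and capacity intact, would support your PI's idea. Naming the mechanism would take Ckb or Alpl knockdown, because beta-GPA can disturb cell energetics more broadly.

For now, put creatine cycling on the slide as the hypothesis, with that experiment underneath.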